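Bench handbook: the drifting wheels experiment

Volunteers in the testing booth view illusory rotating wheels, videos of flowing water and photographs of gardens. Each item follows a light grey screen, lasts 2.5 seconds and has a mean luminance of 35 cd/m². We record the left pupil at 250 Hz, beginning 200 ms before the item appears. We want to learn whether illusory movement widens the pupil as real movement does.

Average all 2.5 seconds, subtracting the 200 ms baseline.

1. Keep the opening second. The wheels may briefly constrict the pupil, and cutting this as light reflex makes recovery resemble simple dilation.
2. Regress diameter on time over about 400-650 ms, comparing categories within volunteers. A downward slope catches constriction that averaging hides. The interval is provisional, so confirm it in booth pilots.
3. Show non-illusory wheels with matching luminance, colours, shapes and contrast. If these produce the same dip, it cannot be credited to perceived movement.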